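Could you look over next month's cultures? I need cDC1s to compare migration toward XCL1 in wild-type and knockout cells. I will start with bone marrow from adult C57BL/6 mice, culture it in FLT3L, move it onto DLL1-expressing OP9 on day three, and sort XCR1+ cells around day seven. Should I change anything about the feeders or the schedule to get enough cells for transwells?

Your schedule and feeders are suitable. Changes become worthwhile with progenitors from non-mobilized adult human blood, which fail to expand in cytokines alone and yield more when started directly on human marrow stromal cells plus OP9-hDLL1. Even there, labs see different gains and should compare cultures themselves.

You are using mouse bone marrow, which readily produces cDC1s with FLT3L and DLL1-expressing OP9, so extra stromal cells are unnecessary. Grow both genotypes in parallel, transfer on day three, and sort as planned, loading equal numbers of live cDC1s into each transwell.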